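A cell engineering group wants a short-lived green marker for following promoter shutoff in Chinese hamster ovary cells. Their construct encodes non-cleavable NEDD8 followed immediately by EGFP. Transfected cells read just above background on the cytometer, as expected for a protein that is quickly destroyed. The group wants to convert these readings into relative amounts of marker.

Mean fluorescence is F = A + bP, where A is background, P is protein abundance and b is brightness per molecule. Low F can therefore mean low P or low b. In mammalian cells, joining NEDD8 directly to GFP's N-terminus can make b so small that large changes in P barely register. Faulty folding or maturation is suspected but unproven.

To isolate b, raise P with the ubiquitin E1 inhibitor MLN7243, at 10 µM for two to three hours. Subtracting untreated from treated readings cancels A, leaving ΔF = bΔP. On a GFP blot of matched samples within the linear range, the fusion band has intensity W = kP. Hence:

ΔF/ΔW = b/k.

A known fluorescent, destabilized GFP on the same blot shares k, so dividing the two ratios gives relative brightness.

The group should insert an eight-residue spacer between the domains, which can restore b, then measure this ratio in their hamster cells, since evidence across hosts is thin. A severalfold deficit calls for another spacer or a blot readout. A blotted cycloheximide chase checks that turnover remains fast.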